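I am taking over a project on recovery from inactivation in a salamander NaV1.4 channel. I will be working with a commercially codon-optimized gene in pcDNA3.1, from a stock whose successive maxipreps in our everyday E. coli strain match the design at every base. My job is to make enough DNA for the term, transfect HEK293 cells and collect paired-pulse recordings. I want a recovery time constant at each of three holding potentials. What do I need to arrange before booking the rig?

An amphibian NaV1.4 in pcDNA3.1 makes me think of the poison frog genes, which recombine in E. coli even after commercial optimization. Those are stable and functional when recoded to differ as much as possible from the original DNA, though the reason is unsettled and the fix is not established for other species. I would try that route if my construct rearranged even in a strain for unstable DNA at 30 °C while a control plasmid stayed intact.

My stock, however, stays correct at every base through successive maxipreps in an ordinary strain. That is the evidence that matters, and it says the gene is stable as we grow it. Conventional optimization is no defect in itself, and a new synthesis would only cost time and money.

I will streak out the stock, pick a colony and grow a maxiprep under the same conditions as before. I will measure its concentration and purity, run the customary digest and whole-plasmid sequencing, and freeze aliquots for the term.

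Then I will transfect healthy HEK293 cells with the channel and an EGFP marker, keeping a mock-transfected dish for comparison. After a day or two I will patch green cells, compensate series resistance, and make sure the sodium current is well above background.

At each holding potential, I will give an inactivating pulse, return to that potential for a variable interval, and give a test pulse. I will leave enough time between sweeps for full recovery. Dividing the second peak by the first gives the recovered fraction, which I will fit as 1 − exp(−t/τ), with t the interval and τ the time constant. I will add a second component only if the residuals call for it, and summarize across cells from several transfections.

I am keeping the existing construct and booking the rig.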